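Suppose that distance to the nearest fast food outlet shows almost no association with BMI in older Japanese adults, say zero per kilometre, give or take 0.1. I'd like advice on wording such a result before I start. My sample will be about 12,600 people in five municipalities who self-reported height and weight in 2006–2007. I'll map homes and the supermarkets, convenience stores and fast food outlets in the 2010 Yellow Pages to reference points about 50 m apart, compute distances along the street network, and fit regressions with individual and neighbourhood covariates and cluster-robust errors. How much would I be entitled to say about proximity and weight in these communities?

A telephone directory lists addresses at which businesses want customers to find them, so most entries should be real and correctly placed. A wrong entry matters only where it changes someone's nearest outlet, and because outlets cluster, the next is often close by. Scattered errors tend to flatten a slope, but to conceal a substantial one they would have to rival the real spread of distances, which probably runs to kilometres. Occasional bad addresses, 50 m mapping and ordinary turnover over three or four years are unlikely to do that. Even flattening by a fifth would widen your limits only to roughly ±0.13.

You could therefore write: "Among older adults in these five municipalities, street distance to the nearest fast food outlet listed in 2010 showed little or no adjusted association with BMI self-reported in 2006–2007 (0.0 kg/m² per kilometre, interval −0.1 to 0.1)." Those limits equal about a quarter of a kilogram per kilometre for someone 1.6 m tall. That is an informative descriptive null about living near outlets, which is a separate question from the effect of eating there.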